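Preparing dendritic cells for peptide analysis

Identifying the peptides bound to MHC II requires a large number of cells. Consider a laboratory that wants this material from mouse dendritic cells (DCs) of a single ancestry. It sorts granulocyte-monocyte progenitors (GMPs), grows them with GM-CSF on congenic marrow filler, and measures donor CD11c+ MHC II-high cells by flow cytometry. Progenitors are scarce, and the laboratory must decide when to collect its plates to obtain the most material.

Such counts arise at the end of a developmental sequence whose length depends on the starting cell. Monocyte-dendritic cell progenitors give peak DC numbers by about day 7, which explains the customary collection at days 6–9. GMPs appear to pass through several intermediates, and their DCs peak only after two weeks. Collecting on the customary date, or a couple of days later, sacrifices most of the potential material.

The preparation should therefore be planned to last three weeks, with half the GM-CSF medium renewed every three to four days. Sample replicate wells on days 7, 14, 17 and 21, and calculate:

DC yield = live cells × donor fraction × DC fraction among donor cells.

Collect the main batch at the age giving the greatest yield, provisionally days 16–21. Recover the loose cells by gentle pipetting and sort live donor CD11c+ MHC II-high cells, most of which should carry CD32b.

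This schedule comes from a single laboratory and needs confirming in the local medium. It should not be presumed for human cells, FLT3 ligand or added IL-4.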